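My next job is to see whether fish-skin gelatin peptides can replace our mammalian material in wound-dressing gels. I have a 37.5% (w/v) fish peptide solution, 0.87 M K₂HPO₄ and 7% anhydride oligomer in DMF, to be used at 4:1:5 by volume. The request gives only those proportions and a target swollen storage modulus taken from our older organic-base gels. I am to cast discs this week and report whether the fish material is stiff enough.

The phosphate stock is concentrated enough to form a precipitate on meeting gelatin peptide. If I combine everything at once, cross-linking could trap that unevenness, and I would blame the fish gelatin for soft discs. I will therefore mix four volumes of peptide with one of phosphate thoroughly, for at least 30 s and until perfectly clear. The five volumes of oligomer go in afterwards, followed by a 5 s vortex and prompt casting. I cannot assume this gelatin will redissolve, so I will try a small oligomer-free portion first.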